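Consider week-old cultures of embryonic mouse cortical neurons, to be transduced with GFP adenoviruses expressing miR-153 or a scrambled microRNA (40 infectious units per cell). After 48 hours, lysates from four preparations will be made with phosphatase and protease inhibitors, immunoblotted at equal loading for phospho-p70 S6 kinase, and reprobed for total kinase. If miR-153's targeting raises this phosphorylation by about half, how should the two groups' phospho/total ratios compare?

Your comparison uses the scrambled virus as its baseline, so the first thing to consider is whether that control could itself lower S6 kinase phosphorylation. A scrambled sequence can hit unintended transcripts or compete for the microRNA machinery. However, to produce a 1.5-fold difference on its own, it would have to cut phosphorylation by a third through something the miR-153 virus doesn't share. Both groups receive the same viral dose, GFP and a small RNA load, so those general effects should largely cancel. A chance sequence-specific effect of that size is possible, but nothing here suggests one. A GFP-only virus would check it if you wanted reassurance.

The other consideration is whether the blot preserves the size of the change. Untransduced cells would dilute it: if the rise occurred only in transduced cells and these supplied 80% of the signal, you would see about 1.4-fold. Forty infectious units per cell should reach much of the culture, and the GFP will show you how much. Forty-eight hours is reasonable for expression and target depletion, and your inhibitors protect the phosphorylation after lysis, so I would expect little loss of the effect.

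You should therefore see a higher phospho/total ratio with miR-153, at about 1.5 times the scrambled value. If you set the control to 1.0 within each preparation, the miR-153 samples should fall around 1.5, with a stronger phospho band and a similar total kinase band, provided kinase abundance is unchanged and both signals are in the linear range. That would support increased phosphorylation of the kinase, consistent with greater mTORC1 signalling if your antibody recognises Thr389.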